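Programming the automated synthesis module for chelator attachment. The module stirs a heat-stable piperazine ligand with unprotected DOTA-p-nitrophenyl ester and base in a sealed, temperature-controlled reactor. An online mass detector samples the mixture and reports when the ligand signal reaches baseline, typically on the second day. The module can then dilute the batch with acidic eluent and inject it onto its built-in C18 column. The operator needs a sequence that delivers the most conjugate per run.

The usual sequence injects as soon as the amine disappears, which can send usable material to waste. Some conjugate may still bear one to three p-nitrophenyl groups on its chelator and elute after the collection window.

1. Monitor ions for neutral masses of ligand + 386.18 + 121.02n, with n from 0 to 3, because the amine channel cannot reveal these adducts.
2. If any are detected, program 3 hours of stirring at 70 °C. Heat cleaves the extra groups and yields the desired conjugate. Otherwise, bypass this stage.
3. Place the hold ahead of acidic dilution or evaporation, since removing base should slow the conversion.
4. Require a cooled sample to show that adducts are gone and product has risen. The hold time is only a working value, so extend it hourly as necessary, aborting on degradation. Never trigger on p-nitrophenol, which unused reagent also releases.
5. Cool, evaporate, redissolve and inject, eluting with water/acetonitrile and 0.1% TFA. Watch 317 nm to avoid collecting p-nitrophenol.
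6. Freeze-dry only fractions at 95% purity or better, excluding any with adducts or metal complexes.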